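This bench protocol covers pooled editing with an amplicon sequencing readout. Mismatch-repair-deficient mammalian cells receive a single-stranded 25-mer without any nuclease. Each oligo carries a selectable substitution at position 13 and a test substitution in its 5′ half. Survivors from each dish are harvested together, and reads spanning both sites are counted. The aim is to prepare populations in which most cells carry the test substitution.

1. Locate each test base, k, counting from the 5′ end. Specify phosphorothioates for the three consecutive linkages from k to k+3. An endonuclease apparently trims this arm after annealing, so unprotected pools mostly contain the selected change alone.

2. Move the block whenever the test base moves. A standard terminal block cannot prevent cuts between the changes, and a gap between the test base and the block sacrifices much of the rescue.

3. Use a locked nucleic acid at 13, ordinary DNA at k and phosphodiesters elsewhere, since the design relies on local protection.

4. Include an unprotected partner for every spacing. Only position 5 at one locus has direct support, and poor retention could be mistaken for a harmful variant.

5. Seed heavily, because the outer mismatch reduces yield, and count colonies before pooling. Estimate p as reads with both changes divided by all reads with the selected change. Rank designs by p times colonies per cell.

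6. Verify p in individual colonies, since uneven growth distorts read counts. If p is at least 0.7, ten colonies give five double mutants with 95% probability.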